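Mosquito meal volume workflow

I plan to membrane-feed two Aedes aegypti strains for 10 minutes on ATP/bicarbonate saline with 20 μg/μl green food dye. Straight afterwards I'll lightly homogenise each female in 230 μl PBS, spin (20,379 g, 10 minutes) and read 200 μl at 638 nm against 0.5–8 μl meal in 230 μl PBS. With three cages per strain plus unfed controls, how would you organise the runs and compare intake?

I first wonder whether swallowed dye will all reach the supernatant. Food dyes are stable and very water-soluble, exposure lasts only minutes, and there is no blood to clot or add haemoglobin. A few milligrams of mosquito in 230 μl should bind little and, once spun, absorb little at 638 nm. To invent a strain difference, recovery would also have to differ appreciably between strains, which seems unlikely provided homogenisation opens every abdomen. Early urination mainly removes water and salt, leaving dye in the gut.

I also consider the reader's range. A roughly 3 μl meal is diluted about eightyfold and the top standard about thirtyfold. Absorbance depends on how much blue pigment the colouring contains, usually a small fraction. The standards bracket normal meals and will reveal any flattening, in which case I'd dilute samples and standards equally.

I'd go ahead with three runs, each containing one cage per strain, matched for age and starvation and fed simultaneously from one fresh meal batch, alternating feeder positions. I'd chill the cages at ten minutes and put both strains, their unfed controls and standards from that meal on every plate. After subtracting each strain's unfed background, I'd read volumes directly from the blank-corrected curve, with no adjustment for reading only 200 μl because the standards are treated alike. I'd then compare the proportion feeding above background and the volume among feeders separately, with cage as the replicate and run as a block. Absorbance should track intake well.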